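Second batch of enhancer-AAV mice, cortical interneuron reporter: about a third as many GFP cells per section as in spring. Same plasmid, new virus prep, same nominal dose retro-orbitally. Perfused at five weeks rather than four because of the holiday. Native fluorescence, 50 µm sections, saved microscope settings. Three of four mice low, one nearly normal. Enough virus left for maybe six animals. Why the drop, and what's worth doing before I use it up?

My best bet is uneven retro-orbital delivery, possibly on top of a weaker prep. The nearly normal mouse suggests the virus can work, but four animals can't separate the two. The extra week shouldn't lower expression.

Before injecting more, I'd do these checks:

1. Stain spare sections from both batches for GFP. If the counts converge, the cells are there but dim, from fewer copies or from overfixation. If your spring slides were well stored, reimage one to check the microscope.
2. Titer both preps side by side by DNase-resistant qPCR or ddPCR, if any spring virus remains. Nominal titers can differ severalfold, so dose by the new measurement.
3. Check injection notes for reflux or a different operator, and measure vector genomes in liver and brain if you saved tissue. Low levels in both, in just the three dim mice, point to delivery.
4. Confirm the strain if the capsid is PHP.eB or a relative. These depend on LY6A, so BALB/c or mixed backgrounds can give poor or uneven labeling.

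Then have your best injector dose two mice of the spring strain and age, using a freshly thawed aliquot and ideally some proven red reporter virus in the same syringe. Perfuse at four weeks. If both colors are low, suspect delivery and try the tail vein. If only green is low, raise the dose or replace the prep.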